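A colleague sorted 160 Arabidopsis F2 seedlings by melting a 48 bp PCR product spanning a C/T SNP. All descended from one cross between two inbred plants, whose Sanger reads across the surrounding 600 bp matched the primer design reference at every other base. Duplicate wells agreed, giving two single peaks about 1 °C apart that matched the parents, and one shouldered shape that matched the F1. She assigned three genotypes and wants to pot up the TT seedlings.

A heterozygote's melting curve depends on its two alleles being copied about equally. That can fail when one chromosome carries an additional variant beneath a primer, even near the 5' end. The mismatched allele lags, and the curve approaches that of the other allele's homozygote. In diverse or unsequenced material, a second heterozygote shape would therefore call for sequencing the primer sites and replacing the assay if they varied.

Here, both parents have already been read across the whole region, and they differ only at the target. Every seedling inherited its two copies from those plants, so both primers bind both chromosomes equally well. There is no primer-site difference to favour either allele.

Her ordinary reading is correct. The homozygotes are separated by a typical amount, the heterozygotes share one shape, and the controls and duplicates agree. She should score each seedling by the parental or F1 control it matches, and pot up those that group with the TT parent. This family needs no further sequencing or primer redesign.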